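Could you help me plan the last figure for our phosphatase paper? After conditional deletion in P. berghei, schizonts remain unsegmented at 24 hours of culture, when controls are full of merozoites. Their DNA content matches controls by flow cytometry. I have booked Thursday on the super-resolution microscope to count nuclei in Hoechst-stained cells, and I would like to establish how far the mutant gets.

Add Giemsa smears from Thursday's cultures. An undivided nucleus can contain separate chromosome sets, and even super-resolution DNA images cannot reveal which spots share an envelope.

Score 100 schizonts per stain and condition in three independent experiments. Plot "Giemsa nuclei" and "Hoechst foci" separately against controls, binned as 2–5, 6–10 and more than 10. A mutant top bin that is well filled by Hoechst but nearly empty by Giemsa is consistent with a failed final division. That inference is not well established, and crowding can lower Giemsa counts, so confirm it with an envelope marker.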